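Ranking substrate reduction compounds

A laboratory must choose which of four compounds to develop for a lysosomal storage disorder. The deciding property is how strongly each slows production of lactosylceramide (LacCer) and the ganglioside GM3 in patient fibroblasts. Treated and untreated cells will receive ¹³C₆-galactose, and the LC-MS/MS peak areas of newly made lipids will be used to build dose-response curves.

Labeled peak area reflects synthesis rate as well as precursor enrichment. This may explain why cutting glucose to avoid diluting the tracer reportedly weakens labeling greatly, leaving little signal for a compound to suppress. Run every dose in regular DMEM with 25 mM glucose and 2.5 mM tracer. Build the curves from M+6 plus M+12, since more than two thirds of labeled LacCer and GM3 typically carries two labeled hexoses. Evidence for the medium effect is only qualitative, so check it over 24 hours at 0, 5 and 25 mM glucose before using less.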